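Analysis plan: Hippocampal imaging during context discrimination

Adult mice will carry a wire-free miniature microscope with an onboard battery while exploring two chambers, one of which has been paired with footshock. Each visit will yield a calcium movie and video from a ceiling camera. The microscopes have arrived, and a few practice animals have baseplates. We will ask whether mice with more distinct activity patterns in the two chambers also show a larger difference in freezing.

Before committing the main cohort, we will test whether freezing can be recognized in a mouse wearing this microscope. Habituated, unconditioned practice animals will be filmed at floor level for the length of a visit, with and without it. We will compare distance traveled, time immobile, and time with the microscope resting against a surface.

An animal supporting its headgear this way could be afraid or simply resting, and manual review cannot decide which. Including such periods could make the safe chamber appear frightening, while excluding them would remove real freezing. The evidence is only qualitative and concerns wireless transmitters, so our own pilot will decide what load is acceptable.

Device-induced propping, or added immobility exceeding day-to-day variation, will trigger a lighter or supported configuration and another pilot. Weights will include the battery, baseplate, and cement.

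Only with normal head carriage will we set a motion threshold. Uncertain periods will be tabulated, and the analysis run with them as freezing and as rest. If they remain frequent, mice without microscopes will supply the behavioral result under the same protocol. We will then compare imaging between chambers and abandon the per-animal correlation.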